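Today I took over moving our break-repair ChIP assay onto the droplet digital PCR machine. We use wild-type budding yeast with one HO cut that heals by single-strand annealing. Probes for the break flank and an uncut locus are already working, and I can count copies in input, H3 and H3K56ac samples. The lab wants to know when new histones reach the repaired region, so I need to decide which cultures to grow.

Droplets will count precisely, but the antibody can only bring down histones that are still acetylated at fixation. Sirtuins seem to wipe K56ac away soon after deposition, checkpoint notwithstanding. With ordinary cultures I would probably just measure a flat line very well.

The fix has to happen in the flask. I will pair an untreated culture with one given 25 mM nicotinamide at induction and kept in it, so that sirtuins are inhibited before nucleosomes return. I will check cutting and repair in each and spend most of my wells near the onset of product, since even the treated signal dies away.

Using dilution-corrected copy numbers, I will take (H3K56ac IP/input)/(H3 IP/input) from shared chromatin and compare it with time zero, plotting the 0.6 kb flank and the control individually. A short-lived increase confined to the treated flank would indicate arrival. H3 recovery will tell me about assembly, and a Rad53 blot will flag checkpoint changes. There is little precedent beyond one strain and break, so I will locate the window with a trial run.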